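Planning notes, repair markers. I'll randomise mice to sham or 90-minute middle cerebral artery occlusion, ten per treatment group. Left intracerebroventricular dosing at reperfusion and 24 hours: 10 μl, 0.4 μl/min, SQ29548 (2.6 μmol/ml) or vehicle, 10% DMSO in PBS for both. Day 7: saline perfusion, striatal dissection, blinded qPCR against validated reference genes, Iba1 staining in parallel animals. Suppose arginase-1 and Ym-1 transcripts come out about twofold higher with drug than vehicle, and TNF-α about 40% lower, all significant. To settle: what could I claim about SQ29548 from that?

SQ29548 blocks thromboxane A2 receptors, which can promote inflammatory activation of microglia and macrophages. Arginase-1 and Ym-1 mark a repair-associated response, while TNF-α marks an inflammatory one. Could DMSO produce this shift? It can be neuroprotective, but both groups receive the same 1 μl per dose on the same schedule, so its own effect is already in the vehicle baseline. It cannot reasonably explain the difference.

I could claim that early intracerebroventricular SQ29548 shifts day-7 striatal gene expression after stroke towards a less inflammatory, repair-associated profile, roughly doubling arginase-1 and Ym-1 and lowering TNF-α by 40% relative to vehicle. Iba1 staining will show whether microglia/macrophage abundance changes alongside those transcripts.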